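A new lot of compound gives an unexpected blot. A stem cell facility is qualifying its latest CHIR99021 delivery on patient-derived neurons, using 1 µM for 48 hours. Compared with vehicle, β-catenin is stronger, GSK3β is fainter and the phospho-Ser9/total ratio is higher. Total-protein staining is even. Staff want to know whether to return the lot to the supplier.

This pattern is consistent with active compound. CHIR99021 can reduce GSK3β levels in such neurons, as it can in SH-SY5Y cells at 10 µM for 24 hours. Insisting on a band as strong as the control's could therefore condemn a good lot.

Divide each band by its lane's total-protein signal, and express the result relative to matched vehicle. Approve the lot if loading is comparable and β-catenin passes your threshold. To set that threshold, treat several independent cultures with a trusted lot on the same schedule, ideally checking AXIN2 induction. Choose a value above vehicle variability that those cultures reach and vehicle-only comparisons miss.

Give the higher ratio no weight in approval. Having less total GSK3β is enough to raise it, and the compound works without Ser9 phosphorylation. File it with both underlying measurements.

Add a sentence to the qualification form saying that GSK3β may decrease. How far it typically falls is unknown, so check reproducibility in your own neurons before using the decrease as supporting evidence.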